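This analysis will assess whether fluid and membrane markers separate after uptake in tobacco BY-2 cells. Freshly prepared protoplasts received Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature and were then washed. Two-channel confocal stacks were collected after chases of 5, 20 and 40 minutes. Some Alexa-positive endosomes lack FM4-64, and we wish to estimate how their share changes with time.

In walled cells, a short warm pulse can mimic sorting because the wall may delay one dye more than the other, which calls for loading both on ice. Protoplasts have no wall, so both dyes reach the membrane essentially at once, and the existing pulse is suitable. For each protoplast, we will divide double-labelled puncta by all Alexa-positive puncta and compare chase times, treating independent preparations as replicates. Intensity correlation will be reported separately. Subject to routine checks of alignment, bleed-through and detection limits, declining overlap will be read as evidence that the markers separate.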